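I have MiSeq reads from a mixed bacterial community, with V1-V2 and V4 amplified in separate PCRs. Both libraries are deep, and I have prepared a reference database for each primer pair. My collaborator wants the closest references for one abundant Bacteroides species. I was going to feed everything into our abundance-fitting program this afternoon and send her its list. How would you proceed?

The same species rarely amplifies equally in two regions. Your program can absorb the excess reads, along with sequencing errors, by recruiting extra references, so combining may lengthen her list.

Fit the full community using V1-V2, V4 and both, keeping the settings fixed. Within each fit, spread the frequency of every group belonging to your species evenly over its members, and scale these shares, p, to total one. Compute ambiguity as exp(−Σ p ln p). Send all three values and the least ambiguous list, cross-checked against both libraries and marked provisional, since the tightest answer can still be wrong.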